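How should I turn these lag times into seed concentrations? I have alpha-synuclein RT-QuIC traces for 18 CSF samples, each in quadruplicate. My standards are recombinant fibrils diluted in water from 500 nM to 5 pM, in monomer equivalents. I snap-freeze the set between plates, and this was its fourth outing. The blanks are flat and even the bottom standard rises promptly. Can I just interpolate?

Interpolating now could understate your concentrations, particularly the low ones. Fibrils snap-frozen in water can seed markedly faster after one thaw and faster still after five, with dilute tubes changing most. Fibrils in CSF show no obvious change. Fragmentation is a possible but unproven explanation. Checking the tubes with thioflavin T won't help, since their fluorescence can fall while activity rises.

I would rerun as follows.

1. Store concentrated fibrils in single-use aliquots and dilute on the day. Record freezing before and after dilution separately.
2. Prepare the calibrators in seed-negative CSF.
3. Spike one dose into negative CSF from several donors, alongside water. CSF helps seeding in some laboratories and hinders it in others, and equal doses can rise hours apart between donors. Allow longer runs and call quantities across donors approximate.
4. Give whole series zero, one and five freeze-thaw cycles in each diluent. Run them together in replicate wells, in three independent experiments, with unseeded controls that must stay flat.
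5. With labels hidden, score lag as the final reading before fluorescence leaves baseline. Fit lag = a − b × log10(concentration) where the plot is straight.
6. Calculate apparent/true concentration = 10^(−Δt/b), where Δt is sample lag minus standard lag at the same dose. If standards run early by b hours, unknowns read tenfold low. Compare slopes too, because a shift concentrated at the weak end cannot be subtracted as a constant.
7. Record red cell counts. Even invisible blood can add hours and lower your estimates.

Your old tubes will do for practice, but keep the run length used for fresh dilutions until you have measured their shift. The freezing evidence comes from a single laboratory, so step 4 matters. Don't assume it carries over to patient seeds, other fibril preparations, slow freezing or long storage.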